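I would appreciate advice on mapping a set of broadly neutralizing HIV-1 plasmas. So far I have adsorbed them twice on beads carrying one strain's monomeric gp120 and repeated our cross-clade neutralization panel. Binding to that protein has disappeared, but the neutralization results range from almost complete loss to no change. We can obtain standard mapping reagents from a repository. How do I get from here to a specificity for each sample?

Most people would start by sending the unchanged samples for apex and gp41 assays, reasoning that N332 antibodies would have stuck to the beads. Familiar N332 monoclonals do stick, but up to about half of broad plasmas that need this supersite keep most of their activity. Here is what I would do.

First, finish the adsorptions. Use three or four rounds and several gp120s separately, chosen from strains each sample neutralizes. Score an effect wherever control ID50 is more than twice treated ID50.

Second, keep your shortlist wide. Poor removal fits N332, the apex, the gp120-gp41 interface or the membrane-proximal external region (MPER). Only the CD4-binding site becomes doubtful, on limited evidence. Good removal still permits apex or interface dependence.

Third, and most important, put every sample on single and double N332-supersite glycan knockout pseudoviruses. A single deletion can be masked when antibodies use an adjacent glycan. You want to see lower titers than on the parent in at least four backgrounds, ideally from several clades.

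Fourth, run mutants at 160, 166, 169 and 171 at the same time, as N160 alone misses many apex responses. Try interface mutants for anything left over. Weaker neutralization of kifunensine-grown virus implicates glycans but won't tell you which.

Fifth, verify other leads functionally. For an HIV-2 MPER chimera hit, show that peptide competes away neutralization of HIV-1. For resurfaced-core binding, show that the core competes neutralization or that a non-broad CD4-binding-site antibody blocks adsorption.

Finally, weigh everything, choosing the dominant site by median titer drop and proportion of viruses affected. Believe consistent knockouts even when adsorption failed. Some samples will be mixed, and roughly a tenth may stay unmapped. Mutations can reshape Env, so proof takes isolated antibodies.

Some labs find little disagreement between beads and knockouts, so compare your own paired results before quoting any rate.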